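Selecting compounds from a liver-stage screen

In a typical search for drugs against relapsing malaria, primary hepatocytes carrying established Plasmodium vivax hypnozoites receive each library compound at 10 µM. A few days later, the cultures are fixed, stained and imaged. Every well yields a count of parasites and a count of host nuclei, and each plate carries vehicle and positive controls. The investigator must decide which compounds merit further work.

Ranking by parasite count alone can discard selective compounds. The count records how many parasites remain uncleared, and removal seems to depend on functioning host cells. As dose increases, counts often fall, reach a trough, and climb again when toxicity begins. A single dose may land on that climb. The mechanism is unproven, and the typical size of the rebound is unknown.

Wells should therefore be sorted by host condition first. Any compound causing about 20% or greater nuclei loss is unresolved and needs retesting at lower doses, even if parasite numbers are unchanged. Tenfold and hundredfold dilutions are an economical start, and most such compounds will prove nonselective.

For healthy wells, compute inhibition as 100 × (vehicle − test)/(vehicle − positive control), and advance those above about 75%.

Confirmation uses about twelve duplicate threefold dilutions from 50 µM, with toxicity remeasured. Toxic points that rebound are displayed but excluded from the sigmoid fit. Activity must be reproducible where nuclei are preserved, because even 15–20% host loss can accompany nonspecific parasite reductions.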